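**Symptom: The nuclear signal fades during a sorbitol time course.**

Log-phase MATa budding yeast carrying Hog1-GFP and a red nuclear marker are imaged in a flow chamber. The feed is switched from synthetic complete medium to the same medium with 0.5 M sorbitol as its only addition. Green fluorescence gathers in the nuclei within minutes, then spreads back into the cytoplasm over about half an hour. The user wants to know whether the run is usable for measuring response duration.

**Likely cause:** This is normal adaptation. Hog1 enters the nucleus after the shock and leaves as the cells accumulate glycerol and recover their volume.

**What to rule out:** Sorbitol becomes a concern when yeast receive mating pheromone at the same time. At high doses, that pairing can kill roughly a third of the cells within two hours, and dead cells can give a misleading red signal. Such experiments call for KCl and a viability count. The feed here adds only sorbitol, so the combination never occurs and there is no reason to change osmolyte.

**Action:** Keep the run and analyze it as usual.

1. Outline each nucleus using the red marker, and subtract the background from the green image.
2. Divide mean nuclear green intensity by mean cytoplasmic intensity for each cell in every frame.
3. Take the average ratio before the switch as that cell's baseline.
4. Report the duration as the time for which the ratio stays more than halfway between baseline and peak.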